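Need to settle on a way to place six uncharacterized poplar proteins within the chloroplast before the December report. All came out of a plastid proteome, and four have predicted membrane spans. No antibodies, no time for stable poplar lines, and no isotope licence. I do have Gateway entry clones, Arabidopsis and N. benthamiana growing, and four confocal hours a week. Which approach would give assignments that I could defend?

I'd make C-terminal GFP fusions, express them transiently in N. benthamiana, and combine confocal imaging with chloroplast fractionation and anti-GFP blots. Imaging alone often confuses compartments, so agreement between the two is what makes an assignment defensible. You would need to buy anti-GFP and a few marker antibodies, but nothing custom.

Check that your entry clones retain the transit peptide and lack a stop codon, then recombine into pK7FWG2 or similar. Infiltrate at an OD600 of 0.1 to 0.3 and image after two to three days, choosing dim cells because overexpression causes aggregates and distorts the envelope. Coexpress mCherry markers, such as the Rubisco small subunit transit peptide for stroma and TIC40 for envelope, with chlorophyll marking thylakoids. For puncta, add a fibrillin for plastoglobules or PEND for nucleoids. Two constructs per weekly session gets you through a first pass in three weeks. Aim for three independent infiltrations, with line profiles from about ten cells each.

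From parallel leaves, isolate intact chloroplasts on Percoll, lyse them osmotically and separate stroma, envelope and thylakoids on a sucrose step gradient. Probe for GFP alongside RbcL, Tic40 and Lhcb. Envelope yields are low, so start with a simple soluble versus membrane split and scale up for likely envelope proteins. The blot also reveals free GFP, which could otherwise pass for a stromal signal.

For the four predicted membrane proteins, wash membranes with 0.1 M sodium carbonate to distinguish integral from peripheral association. For envelope candidates, treat intact chloroplasts with thermolysin, which digests exposed outer envelope proteins and spares the inner envelope.

Arabidopsis protoplasts are a good fallback for constructs that express poorly. Incubate a plate in the light before calling any of these stromal, since the usual dark overnight incubation can leave a thylakoid membrane protein in the stroma. If a tag seems to disrupt targeting, try a small HA tag and rely on fractionation. Order the antibodies now, and report the results as localization in a heterologous host, calling any supported only by imaging provisional.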